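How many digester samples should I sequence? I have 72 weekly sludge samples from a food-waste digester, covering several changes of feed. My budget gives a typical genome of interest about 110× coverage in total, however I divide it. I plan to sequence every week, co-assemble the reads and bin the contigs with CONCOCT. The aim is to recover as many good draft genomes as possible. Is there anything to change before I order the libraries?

Yes. Choose the sample count and the binner together. Your plan gives about 1.5× per sample, so short contigs and rare genomes will often get few reads or none. CONCOCT adds pseudocounts, takes logarithms and fits Gaussian clusters. Near zero coverage, sampling noise and pseudocounts distort those profiles, which can outweigh the benefit of extra weeks.

If you keep CONCOCT, start with 10–18 samples from contrasting feeds, at roughly 6–11× each. Co-assemble them, but keep a separate coverage column for each sample, since pooling erases the contrasts.

If you need all 72 weeks, perhaps to catch transient organisms, fit a multinomial mixture to the raw counts, as MetaGen does. It allows for sparse counts and can benefit from more samples.

1. Keep contigs longer than about 1 kb, and count the reads x_ij on contig i from sample j.
2. Treat each contig's counts as multinomial given their total. Genome k has weight π_k and sample proportions a_kj that sum to one.
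3. Initialize K clusters by hierarchically clustering the 10–30% of contigs with the most reads, using cosine distance.
4. Compute memberships q_ik ∝ π_k ∏_j a_kj^x_ij in log space. Update π_k ∝ Σ_i q_ik and a_kj ∝ Σ_i q_ik x_ij, normalizing each.
5. Repeat step 4 until convergence, then assign each contig to its most probable cluster.
6. Try several K and minimize BIC = −2 log L + K(P+1) log N, for likelihood L, P samples and N contigs.

This works best with at least ten samples. It struggles with genomes whose abundances change proportionally, and only partly separates strains.

The evidence rests largely on simulations with older tools, and results differ among labs. Before ordering, simulate a similar community at 110× split among 5, 10, 20, 40 and 80 samples, and compare your binner's precision, recall and adjusted Rand index. Check the real bins for completeness and contamination with single-copy genes, and for taxonomic agreement where references exist.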